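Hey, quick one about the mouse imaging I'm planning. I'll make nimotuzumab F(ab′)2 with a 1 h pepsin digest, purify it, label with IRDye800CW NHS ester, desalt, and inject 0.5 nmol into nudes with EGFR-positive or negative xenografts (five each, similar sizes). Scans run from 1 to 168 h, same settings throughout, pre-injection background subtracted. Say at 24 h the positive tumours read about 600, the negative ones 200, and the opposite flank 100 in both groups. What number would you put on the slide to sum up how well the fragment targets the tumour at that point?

The flank tells you about ordinary tissue, but tumours also collect protein through leaky vessels and poor drainage. Your negative tumours already read twice the flank without any EGFR, so the sixfold positive-to-flank contrast includes passive accumulation. The negative tumour is the better comparator for targeting.

Might the signal be shed dye or degraded probe by then? That would take substantial breakdown in the circulation within a day. The dye is held by a stable amide bond, F(ab′)2 is normally reasonably stable in serum over that time, and small dye-bearing products tend to clear quickly. Both groups also get the same preparation, so loose dye wouldn't explain a preference for EGFR-positive tumours. Dye retained after receptor-mediated uptake still reflects targeting.

Since the pre-injection background is already subtracted, use 600/200 and show the five individual values per group. I'd put “3-fold higher signal in EGFR-positive than EGFR-negative tumours at 24 h” on the slide.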